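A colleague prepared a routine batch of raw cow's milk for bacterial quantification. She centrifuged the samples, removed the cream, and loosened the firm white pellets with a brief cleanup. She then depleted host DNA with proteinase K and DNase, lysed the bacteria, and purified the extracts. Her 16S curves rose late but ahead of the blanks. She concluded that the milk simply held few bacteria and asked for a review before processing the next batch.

Most people would also spin first and deal with the casein afterward, usually by giving the pellet a minute in EDTA. The reasoning is that EDTA binds the calcium holding casein together, so a sufficient amount should work at either stage. In this workflow, however, that route tends to delay Ct by close to two cycles. Her milk may be clean, but she could be getting only a third or a quarter of the signal that earlier treatment would give.

She should stop the clot from forming. To 45 mL milk she should add 2 mL TE and 3 mL of 0.5 M EDTA, pH 8.0, and mix before the 20-minute spin at 13,000 × g and 4 °C.

The supporting evidence is modest. It does not separate timing from dose and contact time, or better recovery from better amplification. She can verify the benefit by taking replicate aliquots of one milk through each route and amplifying neat and diluted extracts beside blanks. Results from her first batch should not be pooled with those from the revised preparation.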